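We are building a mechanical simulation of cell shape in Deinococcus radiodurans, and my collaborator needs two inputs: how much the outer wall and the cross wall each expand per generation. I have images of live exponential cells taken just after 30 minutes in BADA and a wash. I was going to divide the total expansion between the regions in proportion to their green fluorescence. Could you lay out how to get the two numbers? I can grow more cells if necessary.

Fluorescence weighting would give your model an almost inert septum. Under these conditions BADA labels the periphery and essentially skips septa, although they grow. You need to measure how the labeled and unlabeled regions lengthen over a generation.

1. Measure the doubling time, roughly 130 minutes in rich medium, and check that staining does not change it.
2. Incubate exponential cells at 30 °C in about 30 µM BADA for 15 minutes. Add 15 µM Nile Red, continue for 15 minutes and wash. This membrane stain makes the septa visible.
3. Image an aliquot right away. Look for complete green outer walls and red-only septa in the individual channels, because the weaker red can be lost in an overlay. Do this carefully, as the evidence is sparse and slight septal labeling has not been excluded.
4. Keep the remainder in the incubator for one doubling, then image again. Repeated exposure to both lasers can arrest growth.
5. Pick about 40–50 newly separated, symmetric pairs per time point across independent cultures, rejecting any with new ingrowth.
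6. At the start, record one cell's green wall and red-only septum. At the end, record green and red-only stretches around the outside of a daughter pair. The old septum is now exposed, and the newly built one must be excluded.
7. Fit ellipses to the membrane outlines. With semi-axes a and b, integrate √(a²sin²t + b²cos²t) over the parametric angle t for each arc. Green length is the perimeter minus the unlabeled arcs.
8. Test each region's change with a Mann–Whitney test, and divide its typical final length by its typical initial length.

Give your collaborator those two ratios, identified as expansion in outline length. Expect both to exceed one. They are valid only if BADA stays where it was incorporated, and a different probe would need its own check against the membrane stain.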